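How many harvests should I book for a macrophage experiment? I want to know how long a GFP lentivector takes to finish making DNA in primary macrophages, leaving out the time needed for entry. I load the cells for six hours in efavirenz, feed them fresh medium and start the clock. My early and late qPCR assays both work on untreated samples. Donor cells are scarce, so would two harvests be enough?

Your clock starts at a medium change, so any time spent recovering from efavirenz will be counted as copying time. Reversible binding does not guarantee a quick restart inside cells. After hours of high-dose nevirapine, cDNA in 293T cells can stay nearly flat, lower than particle decay alone would explain. That evidence is limited and may not extend to your drug or cells, but two harvests could not reveal the problem.

Spend your first cells on a recovery pilot. Include wells with no drug, temporary drug and permanent drug, all fed identically. Measure both amplicons at feeding, hourly for several hours, and at much later times, since macrophages copy slowly anyway. Express all values against one untreated sample.

A prompt restart should pull away from the permanent-drug wells with a slope comparable to the initial untreated rise. If yours creeps, try more rinses, less drug and shorter loading. Benefit from rinsing points toward carryover, while a penalty for longer loading points toward particle loss. Until the restart is prompt, report your interval as recovery plus synthesis.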